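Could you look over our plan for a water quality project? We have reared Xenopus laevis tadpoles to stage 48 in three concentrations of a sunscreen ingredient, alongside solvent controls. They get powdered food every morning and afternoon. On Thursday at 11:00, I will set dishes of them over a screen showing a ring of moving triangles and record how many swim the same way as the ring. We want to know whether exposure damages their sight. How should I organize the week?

A tadpole has a direction to record only while it is swimming, and a well-fed one often stays still. Your observed following fraction equals the fraction scorable multiplied by the fraction of those that follow. If half sit idle, the score halves, and a harmless compound could appear to cause blindness. Discarding the idle animals would cost you sample size.

Have every group finish eating by 11:00 on Wednesday. Move them into food-free medium at their assigned concentrations, since they will keep filtering any suspended particles. Skip the Wednesday afternoon and Thursday morning feeds.

Test three to five animals per 15 cm dish, without food, with the triangles circling near the rim at about 18 degrees per second. After 15 minutes, record each as clockwise, counterclockwise or other. Reverse the ring, score 15 minutes later, average the two following fractions, and feed immediately.

The 24-hour figure comes from practical experience, so first check that spare tadpoles, including some at the highest dose, stay healthy and mostly swim on this schedule.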